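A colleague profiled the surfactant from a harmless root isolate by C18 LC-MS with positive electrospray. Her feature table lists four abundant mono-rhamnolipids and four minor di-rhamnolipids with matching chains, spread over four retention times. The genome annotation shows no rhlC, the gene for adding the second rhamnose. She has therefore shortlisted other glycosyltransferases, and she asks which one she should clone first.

Cloning should wait, because there may be no enzyme to find. Electrospray can apparently attach rhamnose to mono-rhamnolipids, producing convincing di-rhamnolipid ions, and eight features at four retention times suggest four compounds. She should overlay the chromatograms of each pair separated by 146.058 Da. Real di-rhamnolipids normally elute earlier, whereas a weak trace copying its partner's peak is a suspected artifact. Evidence for this effect is limited, so she should also test whether pure mono-rhamnolipid, similarly concentrated, gives the heavier ion. The gene search becomes worthwhile once a separate peak or NMR supports a second sugar.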